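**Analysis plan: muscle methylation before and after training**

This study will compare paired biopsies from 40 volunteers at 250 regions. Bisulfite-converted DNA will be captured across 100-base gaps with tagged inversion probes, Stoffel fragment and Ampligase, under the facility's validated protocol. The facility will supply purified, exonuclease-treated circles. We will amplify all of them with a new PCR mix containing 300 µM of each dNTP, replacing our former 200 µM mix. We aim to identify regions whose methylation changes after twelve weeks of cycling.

Each informative read originates when a probe binds converted DNA, is extended across its target and is sealed into a circle. Exonucleases remove linear DNA, and PCR copies the surviving circles for sequencing. At each CpG on the converted strand, a retained C indicates methylation and a T indicates its absence.

Nucleotide supply can matter during the Stoffel/Ampligase fill, where 500 nM dNTPs can lower the share of reads with inserts relative to 5–50 nM, with results that depend on the lab. Our new mix is used only on circles that have already been closed and purified. It cannot alter what they captured, so we will proceed with routine amplification and analysis, without an added dNTP comparison.

1. We will amplify both samples from each volunteer on the same plate, following the mix manufacturer's instructions, and then index, purify, pool and sequence them.
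2. Reads will be demultiplexed and trimmed for quality, and their molecular tags will be recorded.
3. We will assign reads to probes by their arms, discard those with under five intervening bases, and remove arm sequence before calling methylation.
4. Inserts will be aligned with a bisulfite-aware aligner. Reads sharing a probe and tag will be collapsed to one molecule.
5. Conversion will be estimated from non-CpG cytosines, and samples below 98% will be excluded.
6. Methylation at each CpG will be calculated as C ÷ (C + T), using molecule counts, and averaged within regions.
7. A volunteer will contribute to a region only if both biopsies provide at least 20 molecules. Regions lacking coverage will be reported as missing.
8. We will test the within-person differences for each region with a paired t-test and apply the Benjamini–Hochberg correction.

We will report each region's mean change and confidence interval, and call changes significant at a 5% false discovery rate.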